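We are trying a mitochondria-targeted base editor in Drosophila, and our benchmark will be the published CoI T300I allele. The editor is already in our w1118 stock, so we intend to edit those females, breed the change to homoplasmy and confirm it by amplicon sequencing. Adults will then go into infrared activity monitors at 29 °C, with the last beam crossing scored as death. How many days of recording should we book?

Before booking, sequence your stock's mtDNA coding region and compare it with the original mutant's. However it is made, T300I kills within five days at 29 °C when CoIII residue 109 is leucine. Most stocks, including tested w1118, have proline, which rescues it, so a perfect edit will probably give normally active flies. Edit females from the original maternal lineage, or the closest match homoplasmic for leucine, and bring in the editor through males. Confirm both sites afterward, then run a one-week pilot to set the recording time.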